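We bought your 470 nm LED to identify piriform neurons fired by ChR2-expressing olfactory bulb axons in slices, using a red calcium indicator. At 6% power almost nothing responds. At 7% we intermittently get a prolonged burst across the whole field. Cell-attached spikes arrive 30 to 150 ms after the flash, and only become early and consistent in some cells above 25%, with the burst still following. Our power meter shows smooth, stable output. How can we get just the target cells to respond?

The late spikes point to piriform's recurrent network igniting at lower power than reliable direct firing needs, so finer power adjustment is unlikely to help. Suppress the burst, then stimulate above 25%, where your early spikes appear.

- Start with 1 to 2 ms flashes every 30 seconds in 4 mM calcium and 4 mM magnesium, without GABA-A blockers. Add 50 µM D-APV if needed.
- If bursts persist, try 10 to 30 µM baclofen, which suppresses associational synapses while largely sparing bulb input. It also hyperpolarises cells, and high divalents raise spike threshold, so weak targets may drop out.
- At the same power, check that the early field potential survives once the burst is gone. Confirm that the remaining responders spike early and consistently, usually within about 10 ms.

If imaging stays ambiguous, patch cells in 1 µM TTX and 100 µM 4-AP. A surviving light-evoked EPSC indicates direct input.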